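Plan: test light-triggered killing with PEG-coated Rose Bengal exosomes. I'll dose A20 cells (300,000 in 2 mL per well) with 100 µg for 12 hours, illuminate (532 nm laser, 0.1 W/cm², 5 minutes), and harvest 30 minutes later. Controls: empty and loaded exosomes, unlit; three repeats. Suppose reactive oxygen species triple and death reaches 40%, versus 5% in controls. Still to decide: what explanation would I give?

Both controls are unlit, so I need to ask what the laser does without Rose Bengal. The dose is 30 J/cm², but water and unpigmented lymphoma cells barely absorb at 532 nm, and PEG and exosome lipids add essentially no absorption. Phenol red, if present, might capture a few percent, giving a rough warming of a couple of degrees at most. Riboflavin in the medium can generate oxidants, especially with HEPES, but it absorbs mainly blue and ultraviolet light. None of these is likely to raise death from 5% to 40% within half an hour. Rose Bengal, by contrast, absorbs strongly here and makes singlet oxygen efficiently.

Could the preparation or handling be toxic instead? The unlit loaded exosomes bring the same dye, coating, twelve-hour exposure and harvest, and leave death at 5%, so that contribution is small.

I also wonder whether serum albumin draws some dye out of the vesicles during incubation. It could, which would limit any claim that exosomes deliver better than free dye, but the killing would still come from illuminated Rose Bengal.

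I would explain the result as photodynamic killing. Green light excites Rose Bengal, which generates singlet oxygen and secondary oxidants that damage membranes and proteins. Death this early suggests acute membrane injury, so I wouldn't label it apoptosis without further evidence, and the eventual toll may be higher. An illuminated empty-exosome well would document the light's own contribution, and I'd expect it to stay near 5%.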